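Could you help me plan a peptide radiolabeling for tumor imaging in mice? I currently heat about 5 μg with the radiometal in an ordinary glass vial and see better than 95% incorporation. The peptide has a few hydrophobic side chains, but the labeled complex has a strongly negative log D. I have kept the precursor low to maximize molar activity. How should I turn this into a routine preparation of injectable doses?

Switch to silanized vials and try 15 and 30 μg alongside your current mass, keeping one untreated control. Hydrophobic side chains can leave over four fifths of even a hydrophilic tracer on ordinary glass, far beyond generic estimates, without lowering apparent incorporation. Evidence is limited, so assay each emptied vial and its contents, then divide decay-corrected withdrawn activity by starting activity. Also reconsider maximizing molar activity, because tumors can take up more with moderate carrier. Let biodistribution set your range, and adopt a mass inside it that gives repeatable recovery.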